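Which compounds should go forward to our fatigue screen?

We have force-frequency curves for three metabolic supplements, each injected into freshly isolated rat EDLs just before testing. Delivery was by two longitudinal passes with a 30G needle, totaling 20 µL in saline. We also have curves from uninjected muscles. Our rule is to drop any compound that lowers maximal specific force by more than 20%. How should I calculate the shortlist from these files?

Most people would divide each compound's force by the uninjected mean and reject anything below 0.8. That could eliminate all three even if they are harmless. Your delivery procedure alone can be expected to remove about 30% of maximal force, and a tolerated solution may leave muscles up to roughly 40% weaker than uninjected ones.

Apply your rule to compound force divided by vehicle force, using the 100–200 Hz records, where puncture damage shows most clearly. Until you have vehicle data, approximate that denominator as 0.7 × uninjected force. Your cutoff then becomes 0.8 × 0.7 = 0.56 of uninjected force.

That correction is too weakly established for final rejections. Run saline, needle-only and untreated controls with matched timing, using your original needle path. Saline and needle-only values should nearly coincide, because the punctures cause the loss and 20 µL adds nothing detectable. If saline is substantially lower, investigate the vehicle and volume first. Otherwise, make the shortlist using the measured saline mean, and show the absolute forces with it.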